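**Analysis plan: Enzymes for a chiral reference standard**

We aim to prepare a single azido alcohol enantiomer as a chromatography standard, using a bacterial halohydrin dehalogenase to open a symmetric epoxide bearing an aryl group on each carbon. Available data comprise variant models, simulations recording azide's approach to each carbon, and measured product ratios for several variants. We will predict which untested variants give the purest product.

Product ratios arise from competing transition states, where aryl groups can clash or conjugate in ways reactant simulations miss. Counting attack-ready frames may therefore perform no better than chance.

We will instead optimize both transition states in capped, boundary-fixed active-site clusters of 300–350 atoms using B3LYP-D3(BJ)/6-31G(d,p), adding zero-point and SMD corrections (dielectric constant 4) to 6-311+G(2d,2p) energies. The unwanted-minus-wanted gap gives ee ≈ tanh(ΔΔE/2RT). Because transfer to this enzyme is unproven, we will first check both counts and gaps against measured variants of each preference.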